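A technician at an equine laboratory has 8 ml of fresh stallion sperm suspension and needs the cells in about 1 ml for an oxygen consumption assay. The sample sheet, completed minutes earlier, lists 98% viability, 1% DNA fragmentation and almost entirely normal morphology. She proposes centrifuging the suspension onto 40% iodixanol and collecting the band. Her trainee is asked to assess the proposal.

**1. When would collecting everything above 40% iodixanol give a poor preparation?**

It does so when the sample contains dead or DNA-fragmented sperm that need removing. These float on 40%, just as intact sperm do. Separating them calls for loading the sample at 30%, between 40% and 20% layers, and harvesting the 20%/30% boundary.

**2. Does that concern apply to her suspension?**

No. The sheet shows that nearly every cell is alive, intact and normally shaped, so there is almost nothing to remove. A selective gradient could sacrifice many useful sperm for negligible gain. She only needs a smaller volume, which an ordinary cushion provides.

**3. How should she proceed?**

She should underlay the suspension with 2 ml of 40% iodixanol and centrifuge at 1,000 × g for 20 minutes at room temperature. She then removes the supernatant, lifts the band with as little cushion as possible and adjusts it to 1 ml. A repeat count and viability stain will show whether handling lost or harmed cells before the assay.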